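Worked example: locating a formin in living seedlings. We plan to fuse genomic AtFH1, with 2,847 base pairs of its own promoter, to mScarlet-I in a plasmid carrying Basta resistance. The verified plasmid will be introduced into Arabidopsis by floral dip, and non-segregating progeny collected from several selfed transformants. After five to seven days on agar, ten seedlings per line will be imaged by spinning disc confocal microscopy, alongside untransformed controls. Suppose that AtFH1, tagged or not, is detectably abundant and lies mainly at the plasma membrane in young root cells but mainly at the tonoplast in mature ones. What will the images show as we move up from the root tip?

The red signal will shift from the plasma membrane to the tonoplast as we move up the root. Near the tip, it will trace the outlines of the small, tightly packed cells. Further up, a transitional region will probably show both membranes labelled, and in mature cells the signal will mainly outline the large central vacuole.

This follows because the root is a developmental sequence laid out in space. Cells are produced near the tip and become progressively older with distance from it, so a change in location with age appears as a gradient along one root. The native promoter and genomic sequence should give approximately normal expression, and we have supposed that the protein is detectable and unaffected by its tag.

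One might wonder whether the two locations can be distinguished in mature cells, where the vacuole presses the cytoplasm into a layer that can be thinner than the microscope's resolution of roughly 250 nm. Along those stretches, either membrane would give a similar line. However, they separate clearly elsewhere in the same cell. The tonoplast passes on the inner side of the nucleus, rounds off at cell corners and borders the cytoplasmic strands crossing the vacuole, whereas the plasma membrane follows the wall. These features are readily visible by spinning disc microscopy, so the shift will be recognisable. In young cells, the corresponding sign is a bright perimeter with little labelling around the small internal vacuoles.

Untransformed seedlings imaged at the same settings will establish the autofluorescence background. Brightness may vary among the independent lines with insertion site and copy number, but each expressing line should show the same progression from plasma membrane in young cells to tonoplast in mature ones.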